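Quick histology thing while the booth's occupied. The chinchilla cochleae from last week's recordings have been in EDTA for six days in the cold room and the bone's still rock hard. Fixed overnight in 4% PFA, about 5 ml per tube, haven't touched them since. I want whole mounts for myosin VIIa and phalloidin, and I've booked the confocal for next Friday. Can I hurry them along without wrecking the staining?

Yes. Move them into plenty of fresh EDTA at room temperature on a rocker. Cold, unstirred and unchanged 5 ml is very slow for a chinchilla's otic capsule. Use about 50 ml per cochlea of 10% EDTA at pH 7.4, changed daily. Trim away surplus bone, remove the stapes and, if you haven't already, make a small apical opening. Both stains tolerate this well.

Expect several more days, possibly a week. Test a thick area near the base daily with forceps, and dissect when it is rubbery and cuts without grittiness. Peeling off softened bone as you go speeds things up.

If they're still hard after three days, carefully thin the capsule with a diamond burr or move them to 37°C. A temperature-controlled histology microwave is faster still, if you have one. Avoid acid decalcifiers, which can ruin phalloidin staining, and keep methanol out of the protocol for the same reason.

Aim to dissect by Wednesday, incubate in primary overnight, then do secondary and phalloidin and mount on Thursday. Take your least precious cochlea through first. If time runs short, dissect the turns that have softened for Friday and leave the rest in EDTA.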